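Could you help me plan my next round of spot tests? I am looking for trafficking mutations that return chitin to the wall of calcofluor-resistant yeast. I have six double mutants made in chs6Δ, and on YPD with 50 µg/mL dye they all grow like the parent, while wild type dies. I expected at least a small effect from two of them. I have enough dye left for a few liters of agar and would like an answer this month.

Plates like yours arise because calcofluor inhibits growth by binding wall chitin, and a small gain may leave cells below the level needed for visible inhibition. Your six could therefore include partial suppressors. Going to 100 µg/mL on YPD would muddy things, as other trafficking defects can then cause sensitivity by themselves.

Keep the dose and use synthetic complete agar instead, which reportedly raises chitin production. Make each liter up to only 900 mL, sterilize and cool it, and mix in 100 mL of sterile 0.7 M potassium phosphate, pH 7.0. Then add dye to 50 µg/mL. It will precipitate if you skip the buffer.

Start with a small batch, since this has been shown for very few strains. You want the least dye that inhibits chs6Δ apl6Δ relative to chs6Δ but leaves chs6Δ apl1Δ growing. Include wild type and chs6Δ apl2Δ too.

Next, spot your six in tenfold steps, with and without dye, and inspect them on days two and three at 30°C. Assay chitin in any that are repeatedly inhibited or borderline.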